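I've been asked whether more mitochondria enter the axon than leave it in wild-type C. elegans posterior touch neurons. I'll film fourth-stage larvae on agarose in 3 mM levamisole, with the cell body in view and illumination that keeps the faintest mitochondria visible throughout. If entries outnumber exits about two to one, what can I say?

Most people would worry about bleaching, but even the dimmest mitochondria will stay visible to the end.

More interesting is that I'd be describing normal behaviour from uniformly drugged animals. An aid to observation can reset the baseline unnoticed, provided that the quantity reported responds to it. Some quantities here certainly do: this dose roughly doubles the moving fraction and reduces anterograde speed by about a quarter. It may inflate turnover estimates too.

My question, though, concerns only the balance of entries and exits. In these neurons, at this stage, that balance is about two to one under either 3 mM levamisole or drug-free membrane restraint.

I'll use the pads as planned and count crossings in each direction per animal. Given that result, I can report that about twice as many mitochondria enter as leave in immobilized larvae.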